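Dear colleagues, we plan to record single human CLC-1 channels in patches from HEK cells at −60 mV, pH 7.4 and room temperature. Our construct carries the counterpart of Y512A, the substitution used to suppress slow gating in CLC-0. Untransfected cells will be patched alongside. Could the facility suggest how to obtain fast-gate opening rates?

Native channels would be most people's concern, but your untransfected cells cover that. We would ask instead how complete the suppression is. Something nominally off often runs at a low level, which a sensitive measurement magnifies. Yeast that secrete a protein strongly can stain fully on colony blots without inducer, probably because a little leaky output accumulates and saturates the stain.

Your sensitive quantity is closed time. A few slow closures could add as much as many fast ones, making opening seem sluggish.

In CLC-0 itself, Y512A still inactivates frequently at your voltage and pH, and closures under 200 ms merge with the fast gate's tail. There, one excludes zero-current events beyond about 50 ms or uses the cleaner C212S. For CLC-1 this is only a suspicion, and the timing will differ. Plot cumulative zero-current dwells semilogarithmically and fit the initial slope. If a slower tail appears, delete events beyond five fast time constants, along with their time and transitions. If the components overlap heavily, ask us to fit a model with explicit slow-gate states.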